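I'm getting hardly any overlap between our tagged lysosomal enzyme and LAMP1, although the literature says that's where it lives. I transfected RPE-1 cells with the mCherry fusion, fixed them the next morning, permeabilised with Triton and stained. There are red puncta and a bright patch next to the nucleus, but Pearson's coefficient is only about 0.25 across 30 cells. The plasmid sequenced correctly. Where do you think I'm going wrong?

You are probably fixing too early. The morning after transfection, much of an overexpressed enzyme is still in the Golgi and endosomes, which fits your bright patch and puncta. Repeat with a quarter to half as much DNA, fix at 24, 48 and 72 hours, and image dim cells.

Co-stain one coverslip for GM130 or TGN46 to help separate the possibilities:

- If the patch is Golgi and fades as LAMP1 overlap rises, it was transit. A four to six hour cycloheximide chase at 50 µg/ml is a quicker test.
- If only bright cells overlap poorly, you are probably saturating mannose 6-phosphate receptor sorting. Use a weaker promoter or a stable line.
- If LAMP1 looks faint or diffuse, Triton may be extracting it. Use 0.05 to 0.1% saponin throughout staining.
- If red puncta sit inside LAMP1 rings, Pearson's is understating delivery. Mask the Golgi and score the fraction of puncta that are LAMP1 positive.

If overlap stays poor at 72 hours, image live cells after loading far-red dextran overnight and chasing for four hours. Should the fusion miss those lysosomes too, move the tag or change the linker, keeping the signal peptide first, and compare with the endogenous enzyme. Keep mCherry, as it tolerates lysosomal acidity well.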